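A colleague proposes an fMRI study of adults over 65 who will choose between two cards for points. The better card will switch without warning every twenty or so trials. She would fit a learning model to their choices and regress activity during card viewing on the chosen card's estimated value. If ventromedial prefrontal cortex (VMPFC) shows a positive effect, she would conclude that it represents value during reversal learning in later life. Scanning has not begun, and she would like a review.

The design needs confidence ratings to support that conclusion. In young adults learning from monetary gains and losses while rating confidence, the ratings predict VMPFC activity during option viewing better than fitted value does. The two rise together, and value's average effect is no longer clear when both are included. Whether this extends to reversals in older people is an open question. If it does, her analysis would label as value an effect that confidence explains better.

She should start with a rated pilot.

1. Display the cards for 1.5–3.5 seconds, hide them for 0.5–3 seconds, and then show which button selects which card.
2. Between choice and feedback, ask for the probability that the better card was chosen. Use 50% to 100% in 5% steps, and start the cursor at random.
3. Reward honest ratings on one random trial per run. Draw r between 50% and 100%. If the rating is at least r, pay 5 game euros, worth €0.30 each, for a correct choice. Otherwise, pay that bonus with probability r.
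4. Fit the learning model. Z-score chosen value and confidence within participant and run, across conditions, so that their coefficients are comparable. Inspect their collinearity.
5. Fit value alone, then let value and confidence modulate the same viewing regressor. Switch serial orthogonalisation off, because it would award their shared variance to the first variable. Keep all other regressors fixed.
6. Extract coefficients from one independent VMPFC mask. Test the joint model's coefficients against zero, and against each other with a paired t-test.

If value remains significant, she should report a value signal beyond rated confidence. If it does not and confidence is stronger, she should report that ratings explain the activity better, without excluding value coding. With any other outcome, she should gather more data or redesign the task to separate the two.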